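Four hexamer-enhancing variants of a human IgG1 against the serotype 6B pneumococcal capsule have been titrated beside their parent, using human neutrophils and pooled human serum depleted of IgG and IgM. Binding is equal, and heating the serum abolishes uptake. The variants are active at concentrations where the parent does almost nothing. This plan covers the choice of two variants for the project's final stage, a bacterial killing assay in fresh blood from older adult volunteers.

Rank the variants on the human serum curves already collected, dividing the parent concentration by the variant concentration that gives equal uptake. Report a lower bound where the parent never reaches that level. Such a ratio can mislead when antibodies are headed into mice, because mouse complement may make an apparently inactive parent effective. Here the final test uses human blood, so the screen already contains the relevant complement and no mouse serum arm is needed. Confirm the best two in 5% normal human serum and proceed.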